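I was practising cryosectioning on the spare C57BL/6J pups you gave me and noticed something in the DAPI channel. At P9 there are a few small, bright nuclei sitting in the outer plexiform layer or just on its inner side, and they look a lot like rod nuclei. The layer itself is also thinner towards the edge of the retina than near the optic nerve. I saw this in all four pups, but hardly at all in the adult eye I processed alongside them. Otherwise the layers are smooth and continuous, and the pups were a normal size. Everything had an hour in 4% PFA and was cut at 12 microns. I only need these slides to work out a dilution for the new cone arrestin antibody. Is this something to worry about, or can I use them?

You can use them, as that is normal for P9. Some rods get left on the inner side of the outer plexiform layer as it forms, and they move outwards or are cleared over the next week or two. The retina also matures from the centre outwards, so the layer is thinner at the edge.

For the titration, try the datasheet dilution and two or three twofold steps around it, plus a section without primary antibody. Compare central retina at the same exposure, and include your adult eye as a positive control, since P9 cones are short and may stain more weakly. Pick the most dilute condition that still shows whole cones down to their pedicles.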